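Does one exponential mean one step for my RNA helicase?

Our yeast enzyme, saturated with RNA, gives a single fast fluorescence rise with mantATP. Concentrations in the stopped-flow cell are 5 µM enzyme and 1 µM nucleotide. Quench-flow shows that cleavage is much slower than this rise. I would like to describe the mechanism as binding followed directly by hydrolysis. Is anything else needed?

Best answer: Repeat the experiment with an analog whose diphosphate has a Kd well below your enzyme concentration. A slow conformational step could be adding fluorescence while the rapid cleavage and product escape that follow it take fluorescence away.

The net slow amplitude is roughly fD × ΔFD − fT × ΔFT, where f is the fraction bound, ΔF is the enhancement over free nucleotide, D is the product complex and T is the initial complex. Even a product with 1.5 times the enhancement gives a flat line if its occupancy is two-thirds as high.

For mantADP and alternatives such as deac-aminoADP, plot the observed rate of binding to enzyme-RNA against concentration. Divide intercept by slope to get Kd, and verify the off-rate by displacement with plain ADP. Maximize fD ≈ [E]/([E] + Kd) through both label and protein concentration, keeping to triphosphates that bind quickly and are cleaved.

Any recovered phase may match your quench-flow rate. Its persistence with identically labeled ATPγS, under conditions of negligible hydrolysis, would argue that it precedes chemistry.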